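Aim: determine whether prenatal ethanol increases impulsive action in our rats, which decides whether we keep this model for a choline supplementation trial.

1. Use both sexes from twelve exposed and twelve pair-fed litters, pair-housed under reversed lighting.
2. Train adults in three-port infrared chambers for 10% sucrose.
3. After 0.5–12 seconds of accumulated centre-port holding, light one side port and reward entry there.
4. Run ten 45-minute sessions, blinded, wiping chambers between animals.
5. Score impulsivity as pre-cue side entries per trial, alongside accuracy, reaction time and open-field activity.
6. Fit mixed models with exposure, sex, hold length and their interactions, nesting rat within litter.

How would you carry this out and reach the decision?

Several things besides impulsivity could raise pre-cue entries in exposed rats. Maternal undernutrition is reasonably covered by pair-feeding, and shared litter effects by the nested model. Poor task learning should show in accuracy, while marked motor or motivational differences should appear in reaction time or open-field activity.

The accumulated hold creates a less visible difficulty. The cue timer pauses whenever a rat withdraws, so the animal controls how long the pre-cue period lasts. What, then, does a failure to wait look like? A rat may leave and enter a side port, or it may start to leave, check itself and return with its progress intact. Both are premature actions, but only the first is scored. The aborted response costs less time and effort, so it may well be the commoner one, especially during long holds. If exposed rats start more responses but still cancel most of them, side entries could look nearly normal and a useful model would be discarded.

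The task should run as planned, with one addition to the scoring. From centre-port timestamps, count pre-cue withdrawals followed by a prompt return without a side entry, setting cutoffs for beam flicker and disengagement blind to group. Analyse these per trial as a main impulsivity outcome alongside side entries, separating short and long holds. Keep the model if exposure convincingly raises either measure and general activity does not explain it. Similar side-entry counts alone would not justify dropping it.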